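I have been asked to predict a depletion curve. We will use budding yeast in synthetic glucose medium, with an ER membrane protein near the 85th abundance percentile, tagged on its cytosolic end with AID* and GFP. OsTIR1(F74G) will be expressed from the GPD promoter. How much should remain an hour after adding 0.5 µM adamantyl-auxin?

One input is set near its ceiling, with no intermediate level for comparison. Driving a process that hard can favour unproductive arrangements, so that output drops. I remember that certain peptide fibres polymerise less well under light when forced to assemble more strongly, probably because they pack wrongly.

My input is receptor. An excess might coat the target and the ubiquitin ligase separately, leaving fewer of them connected. That explanation is unproven, but a forecast that assumes maximum receptor means maximum removal risks being too hopeful.

GPD offers no gain over the moderate ADH1 promoter, and can give both more loss before auxin and more target afterwards. I cannot put a number on the penalty for this protein. I will propose ADH1, with which such targets can fall about 90% by 30 minutes and over 95% by 60. I will sample at 0, 15, 30 and 60 minutes, with a receptor-free tagged strain to reveal basal loss.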